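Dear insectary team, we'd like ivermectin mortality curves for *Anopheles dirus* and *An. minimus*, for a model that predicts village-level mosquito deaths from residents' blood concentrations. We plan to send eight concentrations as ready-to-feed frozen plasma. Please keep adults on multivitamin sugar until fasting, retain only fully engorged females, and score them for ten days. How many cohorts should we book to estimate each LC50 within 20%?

Unfed mosquitoes won't dilute your mortality figures, as only engorged ones will be counted. Before choosing a number, though, consider that your model will treat values from an artificial meal and diet as values for real bites. If those conditions change the drug response, every replicate inherits the same offset. The interval narrows around the wrong value, while untreated cups look fine.

For *An. dirus*, plasma is less lethal than equally dosed whole blood, and vitamins until fasting can add some 70% to the LC50, far beyond your tolerance. For *An. minimus*, plasma is more lethal. Your model would be too gloomy about villages dominated by the first species and too hopeful about those with the second.

Because these biases are opposed and unexplained, a single adjustment term won't do. Please send the plasma dilutions at 100 times final strength, using AB-positive plasma in amber glass, and we'll add one part to 99 parts fresh blood. We'll give 5% multivitamin syrup with 5% sucrose for 48 hours after emergence, then 10% sucrose, which seems to protect controls with little LC50 inflation. Book one pilot cohort per species with a sucrose-only comparison, then repeat the chosen range so that we can base the final number on variation between cohorts.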